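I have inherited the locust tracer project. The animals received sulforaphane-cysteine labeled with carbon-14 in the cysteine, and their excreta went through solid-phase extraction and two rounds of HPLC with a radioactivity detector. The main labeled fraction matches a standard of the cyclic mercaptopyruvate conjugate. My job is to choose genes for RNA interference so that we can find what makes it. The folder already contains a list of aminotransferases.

Radiocarbon cannot tell me when the nitrogen left. This hydroxy product can form during purification from a 4-amino analogue, so isolating it doesn't establish transamination. That evidence comes from one beetle species, so I'll check locusts myself.

First I'll run LC-MS on fresh crude extract beside undosed controls, seeking an earlier reversed-phase peak at [M−H]− 295.025, below the product's 296.009. Then I'll feed [¹³C₃,¹⁵N]cysteine conjugate. A four-dalton gain in that peak means retained nitrogen, favoring amino group oxidation. Aminotransferases lead if it's absent even from short incubations and turnover needs a keto acid.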